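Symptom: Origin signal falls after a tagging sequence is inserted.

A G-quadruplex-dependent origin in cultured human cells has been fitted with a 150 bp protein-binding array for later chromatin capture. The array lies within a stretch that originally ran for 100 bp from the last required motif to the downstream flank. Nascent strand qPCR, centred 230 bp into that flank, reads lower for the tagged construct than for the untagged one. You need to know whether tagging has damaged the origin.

Likely cause: The insertion has pushed the amplicon from 330 to 480 bp beyond the motif. Nascent strands are long, but their signal is not flat, so an intact origin can read lower there. Shifts below 200 bp may alter readings about twofold. That figure has slender support and should never be used as a correction factor.

Remedy: Compare the constructs at the same distance.

1. Count from the motif's 3′ end along the G-rich strand to the amplicon midpoint.
2. Keep the existing pair for the untagged construct. For the tagged one, centre an insert-specific pair 330 − 250 = 80 bp into the flank, give or take 20 bp.
3. Calibrate each pair on its line's genomic DNA. Normalise to a strong endogenous origin, adjusting for copy number, and check background about 5 kb away.
4. Run both pairs on at least two clones of each construct, adding positions to trace the profiles.

Interpretation: Curves that overlap when plotted against motif distance suggest unchanged strength. A consistent deficit supports damage. If the peak has moved or widened, no single amplicon can decide.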